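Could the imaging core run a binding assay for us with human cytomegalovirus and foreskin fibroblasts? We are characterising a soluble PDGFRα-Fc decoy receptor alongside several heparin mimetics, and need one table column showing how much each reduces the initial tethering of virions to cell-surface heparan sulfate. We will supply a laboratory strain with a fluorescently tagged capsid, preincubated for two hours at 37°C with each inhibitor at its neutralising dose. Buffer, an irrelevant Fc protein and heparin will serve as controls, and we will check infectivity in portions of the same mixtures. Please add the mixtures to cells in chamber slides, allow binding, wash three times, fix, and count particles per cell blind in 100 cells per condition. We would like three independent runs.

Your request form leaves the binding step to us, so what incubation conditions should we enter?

The column is meant to report tethering to heparan sulfate, so I need the particle count to reflect attachment with as little as possible of what follows. A tagged capsid remains fluorescent after entry, and at 37°C I would be counting both surface virions and internalised capsids. That matters especially for the decoy, which occupies the viral gH/gL/gO complex and prevents it from engaging cellular PDGFRα. In warm cultures, control virions would enter and become impossible to wash off, while decoy-coated ones could tether normally and then detach. An entry block could thus look like reduced tethering.

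Binding in the cold largely removes that risk, because fusion and endocytosis nearly stop while the mainly electrostatic association with heparan sulfate continues. I do have to ask whether cooling would hide a real effect of the inhibitors. It might if they had to find their targets in the cold, but they will already have had two hours with the virus at 37°C, and they remain in the mixture during binding. The parallel infectivity test will show that they were active, so an unchanged count would not simply mean a failed reagent.

Loss of virus quality during preincubation should affect the buffer control too, and the irrelevant Fc protein covers effects of the Fc portion. Some virions may also engage protein receptors in the cold, but I expect heparan sulfate to account for most attachment, and your heparin control will show how much of the count can be competed away. Using neutralising doses is reasonable, since you are asking how much tethering falls when infection is blocked.

I am fairly confident that the usual cold binding step is right here. Enter 60 minutes at 4°C, with the inhibitors present throughout and the same virus input and volume in every chamber. Chill both the slides and the preincubated mixtures before combining them, since warm inoculum could allow a burst of entry. Keep all three washes ice cold and add cold fixative before the slides warm up.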